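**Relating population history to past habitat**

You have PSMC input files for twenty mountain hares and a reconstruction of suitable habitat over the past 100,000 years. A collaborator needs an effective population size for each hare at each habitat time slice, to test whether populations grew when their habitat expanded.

The usual approach applies one interval pattern throughout, which can feed false peaks into the correlation. Splitting the first interval removes such peaks from some genomes but introduces them in others.

Run each hare with `-p` set to `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Always include the unsplit version, since both split versions can mislead together. Before consulting the habitat data, select each hare's curve with the least extreme one-interval spike, preserving broad rises. Omit periods that spike under every pattern, and roughly the last thousand generations. Selection cannot establish accuracy, so check younger values against SMC++.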